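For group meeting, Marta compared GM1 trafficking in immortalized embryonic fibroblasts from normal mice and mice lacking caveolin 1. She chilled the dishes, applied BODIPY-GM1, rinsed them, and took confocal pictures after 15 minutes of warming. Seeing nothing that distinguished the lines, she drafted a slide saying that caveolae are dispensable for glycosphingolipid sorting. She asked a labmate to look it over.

The slide overreaches, because brief uptake is expected to look normal even in cells that missort. Caveolae internalize slowly, and their loss shows after prolonged lipid excess. Marta should keep these pictures as her control, then incubate with 5 µM albumin-complexed BODIPY-GM1 throughout 3 hours at 37 °C, wash, and chase for 1 hour. She should look for knockouts losing the perinuclear pool and gaining LysoTracker-positive puncta. Not every laboratory finds this, so she should verify it across clones and, ideally, by restoring caveolin 1.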